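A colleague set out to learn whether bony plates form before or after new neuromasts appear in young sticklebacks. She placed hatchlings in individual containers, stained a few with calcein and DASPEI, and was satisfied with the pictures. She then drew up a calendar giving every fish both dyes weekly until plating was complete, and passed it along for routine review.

The calendar needs changing. Calcein can be given weekly, but DASPEI is reported to become unreliable on reuse in the same fish, so staining failures could pass for neuromasts disappearing or emerging late. Good initial pictures cannot settle this. She should reserve one cohort for calcein alone, double stain different fish once each week, and retire those after imaging. Ranking them by plate count will suggest the neuromast sequence. Not every lab sees the problem, so she should test restained fish against stage-matched, previously unstained siblings over her whole calendar before attempting individual neuromast histories.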